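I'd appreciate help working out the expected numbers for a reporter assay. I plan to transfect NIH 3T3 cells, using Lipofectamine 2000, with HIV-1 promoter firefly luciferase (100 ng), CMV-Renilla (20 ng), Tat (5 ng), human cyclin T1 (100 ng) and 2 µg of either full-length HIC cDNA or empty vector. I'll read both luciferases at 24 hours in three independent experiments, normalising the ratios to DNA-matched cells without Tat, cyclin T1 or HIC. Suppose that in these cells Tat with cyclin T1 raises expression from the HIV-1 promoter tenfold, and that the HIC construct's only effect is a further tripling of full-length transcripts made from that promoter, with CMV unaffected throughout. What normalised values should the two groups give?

Let's follow the signal from the promoter to the final ratio. We give the reference cells one unit of firefly expression, and Tat with cyclin T1 raises that to ten. HIC then triples the full-length transcripts. Short, prematurely terminated transcripts make no luciferase, but our tripling already refers to complete ones, so we have nothing to subtract.

Next, those transcripts are exported, translated or degraded, and the enzyme accumulates and turns over. If HIC stabilised firefly mRNA or protein, we would get extra light that could be mistaken for promoter activation, and a doubling of half-life could matter appreciably. However, we have stipulated that making more transcripts is its only effect, so the same fraction is lost in both groups and threefold more message gives threefold more enzyme. Reporter output at this scale is unlikely to saturate translation.

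Both luciferases stay inside the cells until lysis, so removing the medium discards no meaningful signal. Untransfected cells contribute neither enzyme, and losses from detached cells or incomplete lysis affect both and largely cancel in the ratio. That leaves the denominator as a possible concern, since CMV can respond to changes in transcription elongation. Here it is unaffected by assumption, and total DNA is matched, so Renilla corrects for delivery without absorbing any of the effect.

With background-subtracted readings in the luminometer's linear range, we divide each firefly:Renilla ratio by that of the reference cells, which become 1. We should get about 10 for Tat and cyclin T1 with empty vector, and about 30 for Tat and cyclin T1 with HIC, a threefold difference between the two groups.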